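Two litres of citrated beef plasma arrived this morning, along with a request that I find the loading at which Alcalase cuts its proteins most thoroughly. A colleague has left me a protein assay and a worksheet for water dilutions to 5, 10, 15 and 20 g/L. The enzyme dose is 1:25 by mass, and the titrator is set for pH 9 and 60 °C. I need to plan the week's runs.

Plasma brings its salts and anticoagulant into every dilution, in step with the protein. Since I also scale enzyme to protein, their amount per unit of enzyme never falls. Even my 5 g/L run could read about a third low, so simply picking the best dilution would miss the larger gain.

I will therefore start with dialysis, saving some plasma untreated. I need 14 kDa tubing, the cold room, and changes of distilled water until the bath settles near 1 µS/cm. My colleague's assay will no longer apply afterwards, so I must repeat it and redo the worksheet, including enzyme doses.

Then I will run both materials at 5 and 20 g/L at least. For percentage hydrolysis, I divide milliequivalents of base by (protein grams × 0.992 × 8.3) and multiply by 100.

I expect higher, flatter values after dialysis, but that rests on limited evidence, and I will check any gap by measuring free amino groups. If the slope goes away, I cannot blame protein concentration. Naming a particular solute would require adding it back.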